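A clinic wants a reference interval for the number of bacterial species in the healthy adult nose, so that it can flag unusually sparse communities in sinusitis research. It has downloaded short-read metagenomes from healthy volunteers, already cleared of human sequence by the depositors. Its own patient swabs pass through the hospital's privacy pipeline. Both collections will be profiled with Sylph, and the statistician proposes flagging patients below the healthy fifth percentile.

The cutoff depends on how reads become species calls. Suppose a species is supported by B bacterial reads and H misleading human reads. A host filter retains fractions b and h of these. In a simplified model, detection requires bB + hH to exceed a threshold T.

Local alignment accepts short matches, and rejecting a pair for either mate's match removes both reads. Stricter filtering can therefore lower b, h or both, and their contributions remain unresolved. Abundant species stay above T while scarce ones slip below it. Each disappearance subtracts a whole species but very little abundance, so Bray-Curtis checks look reassuring. Nasal richness can nevertheless fall by around two-thirds, even after earlier cleaning, which could make healthy people look depleted.

It follows that both collections need identical filtering. Starting from the least filtered reads available, make default end-to-end and unpaired `--very-sensitive-local` Bowtie2 versions against T2T-CHM13, retaining intact pairs. Profile them alike and measure L = 1 − (sensitive count / default count) per sample, since evidence for the drop's size is narrow.

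Derive a percentile for each version and check whether the same patients are flagged. Exclude public data from the default comparison if they were already filtered more strictly.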